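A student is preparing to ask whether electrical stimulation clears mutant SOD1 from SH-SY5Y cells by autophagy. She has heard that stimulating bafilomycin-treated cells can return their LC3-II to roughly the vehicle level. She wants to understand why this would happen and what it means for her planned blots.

**Why does LC3-II fall?** Stimulation probably weakens the block, letting lysosomal degradation resume. Drug washout or inactivation, or reduced autophagosome formation, are also possible.

**Must she know the cause to choose controls?** No. Whichever applies, an unstimulated pilot cannot validate stimulated dishes. She should test vehicle and bafilomycin under stimulation and identically handled sham in her cells, keeping the drug present and harvesting as stimulation ends.

**When does continued SOD1 loss count against autophagy?** She should count it only when bafilomycin clearly raises LC3-II, at least as much under stimulation as under sham.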